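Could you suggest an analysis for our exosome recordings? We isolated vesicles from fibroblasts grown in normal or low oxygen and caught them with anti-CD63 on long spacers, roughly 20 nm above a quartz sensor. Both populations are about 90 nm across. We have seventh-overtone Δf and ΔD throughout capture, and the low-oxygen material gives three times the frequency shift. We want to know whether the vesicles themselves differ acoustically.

Dissipation from particles on spacers rises roughly as coverage^0.85, whereas the frequency shift rises linearly. Thus ΔD/|Δf| falls as vesicles accumulate, and threefold capture alone costs about 15%. Unlike with direct adsorption, there is no reachable zero-coverage value to extrapolate to.

1. Set both baselines to zero immediately before capture.
2. Bin the rising portion above the noise, and verify log–log slopes close to 0.85.
3. Calculate a = exp[mean(ln ΔD − 0.85 ln |Δf|)] per run.
4. Compare a between oxygen conditions. Higher values mean more dissipation at equal frequency shift.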